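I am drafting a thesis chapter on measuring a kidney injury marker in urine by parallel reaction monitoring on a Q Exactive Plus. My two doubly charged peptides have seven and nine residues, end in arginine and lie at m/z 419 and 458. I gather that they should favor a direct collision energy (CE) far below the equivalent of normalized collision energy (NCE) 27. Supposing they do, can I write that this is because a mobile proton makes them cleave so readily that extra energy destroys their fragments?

No, offer that only as a candidate explanation. You can say firmly that such peptides usually produce the most fragment signal at CE 10-12 on this instrument, around half the value calculated from NCE 27. The same gap could also arise from the instrument's calibration or a CE scale that disagrees with the conversion, and a plot of signal against energy would look much the same. Small size alone is no answer, since NCE already adjusts for m/z.

For the chapter, measure a fixed amount of standard from CE 10 upward in increments of 2 until the response clearly declines. Testing only near the calculated 20-22 would hide the maximum. Acquire NCE separately and plot it on its own axis. Verify the fragments in urine digest, use each peptide's best energy, and describe any maximum at 10 as being at the lowest available setting.

If your curves turn out as you suppose, report the optima as findings and write: "The difference from the converted energy could reflect loss of fragments after easy, proton-driven cleavage, or a mismatch between the instrument's energy scale and the conversion."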